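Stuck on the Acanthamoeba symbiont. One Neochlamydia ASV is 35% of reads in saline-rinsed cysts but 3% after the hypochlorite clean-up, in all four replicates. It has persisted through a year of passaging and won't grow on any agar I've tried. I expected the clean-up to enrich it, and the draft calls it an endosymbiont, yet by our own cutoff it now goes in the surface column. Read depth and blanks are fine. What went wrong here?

Probably nothing is wrong with your endosymbiont call, and it is the cutoff that has misled you. Known Neochlamydia are obligate intracellular bacteria of amoebae, which fits a year of persistence and no growth on agar. Your comparison measures how well DNA survives hypochlorite, which need not reflect location.

Most likely, the treatment destroyed the material holding most of the symbiont. Saline-rinsed preparations can retain trophozoites, immature cysts and released elementary bodies (the extracellular infectious stage), while bleach leaves mainly mature cysts. Some chlamydial symbionts impair encystment, so those survivors may also be the least infected cells. The second possibility, less certain, is that hypochlorite penetrated the cysts and damaged the bacterial DNA inside. Third, these are proportions, so another bleach-resistant taxon could be exaggerating the fall. Any of these would recur in all four replicates.

The quickest decisive test is FISH with a Chlamydiales or Neochlamydia probe, a general bacterial probe and DAPI. Image trophozoites, rinsed cysts and treated cysts as confocal stacks, include a nonsense probe for autofluorescence, and score about 100 cells each, using orthogonal views to separate internal from wall-bound signal. Calcofluor white on a parallel slide will show the cyst walls. Loaded trophozoites with sparsely infected mature cysts, even before bleaching, would support the first explanation. Mature cysts that lose their internal signal only after treatment would point to penetration, in which case shorten or dilute the treatment and quench with thiosulfate.

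Meanwhile, run qPCR on your existing extracts for Neochlamydia, total 16S and amoebal 18S. If symbiont copies per host copy hold steady, the drop is compositional. If FISH isn't available, hatch treated cysts and follow that ratio over several passages. Recovery would show that viable symbionts were protected inside, although failure wouldn't prove a surface location. Electron microscopy is another way to settle it.

For the draft, report both percentages, explain why the cutoff is unreliable for this ASV, and list it as "closely associated, location unresolved" until you have images, since surface attachment would also give this drop. Its identity and persistence justify "putative endosymbiont" in the discussion. Recheck the rest of the surface column too, since the same bias could affect other residents.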